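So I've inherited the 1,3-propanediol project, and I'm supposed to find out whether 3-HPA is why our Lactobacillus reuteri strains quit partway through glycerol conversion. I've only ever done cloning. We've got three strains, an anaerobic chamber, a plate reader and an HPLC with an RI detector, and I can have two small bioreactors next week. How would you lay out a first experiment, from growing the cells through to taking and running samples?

I'd start with a bottle time course of all three strains, asking whether 3-HPA rises before conversion stops. Save the reactors for confirmation.

Grow overnight cultures anaerobically in MRS at 37 °C. Inoculate triplicate bottles to OD 0.1 in MRS, which contains about 110 mM glucose, plus 200 mM glycerol. Include glycerol-free and uninoculated controls. Sample hourly for 10 hours and again at 24, recording OD and pH. Spin samples cold, filter, and freeze some for HPLC.

Measure 3-HPA the same day because it is reactive. Mix 100 µL of diluted supernatant with 75 µL of 10 mM tryptophan in 50 mM HCl and 300 µL of concentrated HCl. Incubate for 20 minutes at 37 °C and read at 560 nm against medium blanks. Acrolein is the usual standard, but it's volatile and very toxic, so get help and use a hood.

For glycerol, propanediol, glucose and acids, run an HPX-87H column with 5 mM sulfuric acid at 0.6 mL/min and 60 °C. Check whether 3-HPA overlaps glycerol.

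At the stall, plate for viability and split the culture, adding glucose to one portion and restoring pH in another. Recovery suggests exhausted reducing power or acidification, while rising 3-HPA followed by cell death supports toxicity. Next week, run the worst strain at pH 5.5 with and without a glucose feed.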